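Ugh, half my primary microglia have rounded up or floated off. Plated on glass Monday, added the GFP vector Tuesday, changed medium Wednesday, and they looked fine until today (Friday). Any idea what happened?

My best bet is delayed toxicity from the vector or its delivery reagent. In order, I'd consider:

1. Microglia sense foreign nucleic acids and can die days later. Try a third and a tenth of the dose, wash after 4 to 6 hours and omit any polybrene.
2. Wednesday's change may have removed survival factors. Use half changes with 10 to 20 ng/mL M-CSF.
3. Attachment to glass may be weak, so coat with 50 to 100 µg/mL poly-D-lysine and rinse well.

Today, check for contamination, test the floaters with trypan blue and gently feed the survivors, since rounded cells can recover. Next time, compare untreated and treated wells on glass and plastic. Losses only with vector implicate delivery, only on glass suggest adhesion, and everywhere point to medium.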